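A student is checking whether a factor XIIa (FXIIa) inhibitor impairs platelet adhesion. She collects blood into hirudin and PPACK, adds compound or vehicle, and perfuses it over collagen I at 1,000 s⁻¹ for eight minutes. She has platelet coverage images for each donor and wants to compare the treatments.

**When can collagen alone understate FXIIa inhibition?**

It can when fibrin is measured in short arterial perfusions of recalcified blood. Collagen yields little fibrin, so adding immobilised tissue factor can reveal a larger absolute reduction. Laboratories disagree, so check with corn trypsin inhibitor when measuring fibrin.

**Does she need tissue factor?**

No. Hirudin and PPACK block thrombin, so her assay measures adhesion with coagulation switched off.

**How should she proceed?**

She should keep collagen, subtract treated from vehicle platelet coverage for each donor, and report the mean difference with its confidence interval.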